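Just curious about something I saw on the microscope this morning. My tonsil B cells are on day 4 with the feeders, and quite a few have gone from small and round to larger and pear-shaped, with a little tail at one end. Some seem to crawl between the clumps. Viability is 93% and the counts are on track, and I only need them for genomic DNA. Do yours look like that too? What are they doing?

That's just how healthy, activated B cells should look on day 4 with feeders. The pear-shaped ones have polarised so that they can crawl. The broad end is the front, where actin pushes the membrane forward, and the little tail is called a uropod. It's rich in adhesion molecules and contracts to help the rear let go. You'll sometimes see this described as a hand-mirror shape.

They're larger because they've become blasts, building up RNA and protein as they prepare to divide. Signals such as CD40L and IL-4 also make them more mobile and stickier, so they gather into clumps, largely through LFA-1 binding ICAM-1, and individual cells wander from one clump to another. B cells move in much the same way in a tonsil's germinal centres as they search for antigen and T cell help.

With 93% viability and counts on track, there's nothing to change, and the shape makes no difference to your genomic DNA prep. At harvest, gentle pipetting will lift the clumps while leaving most adherent feeders, and their DNA, behind.

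If you have ten spare minutes and a warm stage, take a picture of the same field every 15 seconds and play the series back. You should see them shuffling along with their tails trailing.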